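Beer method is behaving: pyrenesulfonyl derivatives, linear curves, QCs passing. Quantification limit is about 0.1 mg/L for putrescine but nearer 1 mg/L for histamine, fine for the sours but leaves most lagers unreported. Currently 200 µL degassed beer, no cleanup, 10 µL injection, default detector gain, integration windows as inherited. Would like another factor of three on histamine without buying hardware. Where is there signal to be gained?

My first bet is the inherited integration windows. With this reagent, doubly labelled histamine can give three widely separated peaks, probably isomers, so you may be counting only part of it. On C18, look for two before putrescine and one just after cadaverine.

Your pattern may differ, so run histamine alone at two levels against a reagent blank and search the whole gradient. Sum the peaks that grow with concentration, in standards and beers alike, keeping the last resolved from cadaverine. Extra peaks also add noise, so summing alone may not give threefold.

Then I'd try these in order:

- Check that you excite near 350 nm and detect near 486 nm for all its peaks, since histamine gives pyrene excimer emission, as putrescine does.
- Inject 30 µL, which could give nearly threefold alone. Keep the sample solvent close to the starting mobile phase, or drop to 20 µL if peaks broaden.
- Compare pH 9 and 9.5 (signal falls from pH 10) and try doubling the reagent. Judge by summed area, since complete labelling can still leave several peaks.
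- Raise the gain a step or two and set the response time to about a tenth of the peak width. Gain helps little if reagent background dominates the noise.

If you're still short, load 2 mL of beer adjusted to pH 6 to 7 onto weak cation exchange SPE, elute with acidified methanol, dry and redissolve in 200 µL for up to tenfold enrichment.

Confirm the new limit with six preparations of lager spiked at 0.3 mg/L, aiming for 80 to 120% recovery and a CV below 20%.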